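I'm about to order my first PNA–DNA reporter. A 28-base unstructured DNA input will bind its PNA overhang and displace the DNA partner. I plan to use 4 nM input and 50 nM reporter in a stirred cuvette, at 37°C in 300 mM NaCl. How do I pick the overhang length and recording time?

The guidance you'll find was worked out on a related but different system, and such guidance makes the newcomer seem more familiar than it is. Electrophysiologists who use adult landmarks in rat pups expect brain waves to reverse at too shallow a depth, because the pups' synaptic currents are immature. Your adult map is the all-DNA rule of six bases and 10⁶ M⁻¹s⁻¹. It would have you stop early and think the reporter defective.

With PNA, speed keeps increasing through ten bases and only approaches 10⁵ M⁻¹s⁻¹. Order ten, and expect 90% signal in roughly 8 to 26 minutes. Record every 20 seconds for at least an hour, and confirm the endpoint with a separately annealed sample.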